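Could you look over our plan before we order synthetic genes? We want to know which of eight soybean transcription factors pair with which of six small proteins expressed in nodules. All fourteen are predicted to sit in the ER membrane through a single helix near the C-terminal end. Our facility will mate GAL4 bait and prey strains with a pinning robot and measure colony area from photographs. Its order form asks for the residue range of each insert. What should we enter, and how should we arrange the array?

Enter the first residue through the native stop for your main set. Then order a matching set ending just before each helix. Facilities often favor soluble domains because the reporters are nuclear, but that choice could leave real partnerships blank across your array. The anchor region can supply the binding surface or position the proteins, and tail-anchored fusions can give selective GAL4 signals while intact.

1. Confirm that every protein has a cytosolic body and one helix within about the last 40 residues. Set aside multipass proteins and any expected to bind through luminal domains. Omit a cleavable signal peptide if there is one.
2. Put both lengths into both vectors, with GAL4 domains at the N-terminus. Fourteen genes will give 56 constructs. Prefer low-copy vectors, which is where the limited experience lies.
3. Give each of your 48 pairs eight positions, covering both intact, either one shortened, and both shortened, in both orientations. That makes 384 matings before controls and replicates.
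4. Cross every construct with the opposite empty vector and with an unrelated tail-anchored ER protein. Only an anchored control can expose general helix stickiness. Your family members also provide useful comparisons between close relatives.
5. Select diploids, then pin onto histidine selection and the more stringent adenine selection. Score each construct combination separately, since averaging could bury an intact-only signal.
6. Immunoblot the shortened proteins wherever they lose a signal.

With clean controls and good expression, intact-only growth indicates a requirement for the anchor region, possibly through localization. Growth with both shortened means that the cytosolic parts are enough. Distrust proteins that also accept the unrelated control. Treat wholly blank pairs as unresolved and try split-ubiquitin, because no general success rate is known.

For later mapping, shorten from the N-terminus and rerun the controls. Validate your best pairs in plant cells through co-localization and reciprocal co-immunoprecipitation, using N-terminal tags with and without anchors.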